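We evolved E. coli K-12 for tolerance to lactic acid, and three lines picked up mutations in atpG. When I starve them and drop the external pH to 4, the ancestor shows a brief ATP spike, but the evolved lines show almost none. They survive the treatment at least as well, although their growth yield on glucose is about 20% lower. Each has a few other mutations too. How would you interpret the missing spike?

Most likely, the atpG mutations have weakened or uncoupled ATP synthase. The pH drop briefly drives protons through the enzyme to make ATP, and atpG encodes the gamma subunit that couples this flow to catalysis. The lower yield fits greater reliance on substrate-level phosphorylation, and three independent hits suggest selection. Survival need not depend on the spike, and reduced proton entry might even help, though your data don't establish that.

Alternatively, the evolved lines may finish starvation with less ADP or a smaller driving force, or their spike may be too quick for your sampling. Try shorter starvation, measure ATP, ADP and AMP, and quench directly at 0, 5, 15, 30, 60 and 120 seconds. Include separate FO and F1 deletions and DCCD-treated ancestor to check that the original spike really comes from the synthase. Give every starved strain a parallel 5 mM glucose pulse, which yields ATP without the synthase. If an evolved line or deletion responds poorly to that too, its flat acid trace could reflect general metabolic impairment and is inconclusive. Acidify with HCl, since lactic acid carries protons in by itself.

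The decisive test is to put one atpG allele into the ancestor and restore the wild-type allele in that evolved line, then compare spike, yield and lactic acid tolerance. Any trait that fails to follow the allele points to the other mutations.

While building those, streak everything on succinate minimal medium. Poor growth there, with extra acetate production on glucose, would quickly support defective oxidative phosphorylation. If results are ambiguous, comparing ATP hydrolysis and proton pumping in inverted vesicles will separate low activity from uncoupling.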